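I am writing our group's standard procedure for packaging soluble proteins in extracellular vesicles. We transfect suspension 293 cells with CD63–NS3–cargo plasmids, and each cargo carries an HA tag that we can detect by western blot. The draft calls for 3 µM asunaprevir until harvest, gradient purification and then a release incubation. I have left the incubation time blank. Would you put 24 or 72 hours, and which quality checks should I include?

Delete both the incubation and the asunaprevir from the main procedure. Neither time gives appreciable cleavage in isolated vesicles, so an inhibited batch would remain nearly all fusion. Release has to happen before isolation, and the active protease seems slow enough to let some cargo be sorted first. I would write it this way:

1. Culture transfected cells for 48 hours at 37°C without serum or inhibitor.
2. Include a small 3 µM asunaprevir culture as the uncleaved reference, and an unanchored cargo culture for background loading.
3. Purify at 4°C through differential centrifugation, iodixanol flotation and a PBS wash. Assay fresh or keep at −80°C.
4. Blot cells and vesicles, making sure HA stays with the released cargo. Record free signal over free plus fusion signal, and free signal per particle.
5. Verify that free cargo is protected from proteinase K until detergent is added.

Do not specify a universal release threshold, since the supporting blots cover only Cre in one producer line. For each new cargo, compare the inhibited and drug-free preparations and check a warmed aliquot.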